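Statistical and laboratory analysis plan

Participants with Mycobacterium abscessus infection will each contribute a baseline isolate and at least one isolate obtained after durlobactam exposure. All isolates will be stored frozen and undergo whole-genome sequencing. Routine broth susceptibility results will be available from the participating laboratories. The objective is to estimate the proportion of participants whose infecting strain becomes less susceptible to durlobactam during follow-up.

Endpoint. Reduced susceptibility is defined as a follow-up to baseline minimum inhibitory concentration (MIC) ratio of at least four by agar dilution, reproduced independently, in genomically related isolates. This is a working definition and not a clinical breakpoint.

Rationale. Resistant derivatives, particularly those lacking PonA1, may shift no more than twofold in broth despite agar increases that can exceed sixteenfold. A broth endpoint could therefore put the proportion near zero even if resistance were common.

Measurement. Every pair will be tested, regardless of its broth result or ponA1 sequence. Both isolates and a susceptible reference will be spotted together (15 µL, OD600 0.05) onto 7H10 agar containing a twofold series spanning 1–128 mg/L, with drug-free controls. The MIC is the lowest concentration without visible growth after five days at 37 °C. Temperature and scoring rules will be validated beforehand.

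Analysis. We will divide confirmed cases by participants with related, agar-tested pairs. Pairs with only broth data will be classed as undetermined. Because the discrepancy is established in just one strain background, and not in Mueller-Hinton broth, we will also tabulate agreement between formats.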